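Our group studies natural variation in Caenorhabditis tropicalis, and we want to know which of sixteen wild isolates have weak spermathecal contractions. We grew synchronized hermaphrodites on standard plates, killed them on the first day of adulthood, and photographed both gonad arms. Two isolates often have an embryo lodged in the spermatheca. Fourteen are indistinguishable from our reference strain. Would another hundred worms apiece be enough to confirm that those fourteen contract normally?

No, because extra worms would only sharpen your estimate of occupancy during free movement. In C. elegans, that figure can look normal in animals whose transits mostly fail under restraint. Body wall muscle may supply the missing push. This rests on little evidence, so test it in your species by putting the effort into movies.

Keep the two isolates as candidates, bearing in mind that slow but successful passage also raises occupancy. For all sixteen, restrain living young adults on pads of 5% agarose with 0.05 µm polystyrene beads. Include the reference strain, and correct your technique if it fails more than rarely.

Follow the first ovulation at one image per second, allowing 30 minutes. Tally embryos that never reach the uterus as failures. Also measure entry (start to distal neck closure), dwell (neck closure to valve opening) and exit (valve opening to closure behind the embryo).

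Start with five worms per isolate and at least double that after any irregularity, comparing failures with the reference by Fisher's exact test. Call an isolate normal only when photographs and movies agree. If only its movies are abnormal, report a defect under immobilization, as it may simply tolerate mounting poorly.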